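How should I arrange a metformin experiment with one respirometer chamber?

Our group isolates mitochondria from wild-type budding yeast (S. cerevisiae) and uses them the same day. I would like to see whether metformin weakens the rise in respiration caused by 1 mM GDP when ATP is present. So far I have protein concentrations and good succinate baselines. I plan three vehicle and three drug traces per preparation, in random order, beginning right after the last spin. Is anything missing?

You need to keep the first GDP trace out of the comparison and show that the response has settled before testing metformin.

Fresh mitochondria can respond with a roughly 2.3-fold rise once, then only about 1.25-fold in subsequent aliquots, a level that can last over five hours. The initial increment is thus about five times the others. If it lands in your vehicle group, that group averages (5 + 1 + 1)/3 against 1, and a drug that does nothing appears to inhibit by nearly 60%. Randomization within a preparation only decides which group gets inflated.

1. Work with 10 mM phosphate, 2 mM magnesium, 2 mM ATP and 5 mM succinate, adding ATP ahead of succinate. Leave out phosphorylation inhibitors.
2. Begin with an untreated GDP trace, designated in advance for separate reporting. Note the time since isolation for every trace.
3. Start vehicle traces 15–30 minutes later. Take each response as the post-GDP rate minus its own baseline, and continue until two in a row agree within your usual error.
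4. Interleave metformin and vehicle in balanced order, and average only these. Expect a signal near 50 nmol O/min/mg, and use the plateau scatter to judge whether three each is enough.
5. Run vehicle once more to verify that nothing shifted.

If the small response worries you, follow GDP with 1 mM ADP. On the plateau, respiration should reach about double the baseline. Oligomycin or carboxyatractyloside should eliminate GDP stimulation, but save them for the very end, since carryover can imitate the drop.

These figures come from a single laboratory using one wild-type strain at 1 mM GDP. The cause is unproven, and elapsed time has not been distinguished from run order, so do step 3 even if your stock has been sitting on ice.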